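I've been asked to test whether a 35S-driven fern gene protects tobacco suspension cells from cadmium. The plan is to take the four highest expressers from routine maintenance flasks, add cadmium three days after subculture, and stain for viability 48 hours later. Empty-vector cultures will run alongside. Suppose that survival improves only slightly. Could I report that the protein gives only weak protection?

I'd be dividing a benefit seen under stress by an amount of expression seen without it. That works only if the amount stays put, and stressed cells can change how they transcribe and dispose of RNA.

If cadmium lowers the fern transcript, my supposedly high expressers might be running on very little. A small benefit could then come from a potent protein in short supply, and I'd be underselling it. I know that a 35S transcript can drop steeply in Arabidopsis on salt and mask tolerance. That is one gene in another system, so here I have only grounds to look.

I'll split each candidate line and the empty-vector control into cadmium and mock flasks, with three independent cultures of each, at the planned dose and culture age. I'll sample within the 48 hours, before widespread death, and confirm that my reference genes are steady. Then I'll compare normalised expression between treatments and choose the four lines with the most transcript in cadmium. If they keep high levels and still barely benefit, I can report weak protection in these cells. If all lose much of it, the protein's strength remains an open question.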